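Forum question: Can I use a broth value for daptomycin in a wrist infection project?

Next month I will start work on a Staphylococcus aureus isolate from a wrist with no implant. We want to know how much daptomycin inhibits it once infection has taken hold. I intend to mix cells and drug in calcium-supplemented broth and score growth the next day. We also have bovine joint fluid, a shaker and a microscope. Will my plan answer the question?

Best answer: Broth alone could mislead you. In shaken bovine joint fluid, S. aureus gathers into microscopic aggregates, then visible clumps within hours, and infected joints can hold both. Inhibition in that fluid can take roughly 4–30 times more antibiotic than in broth, and typically more still with late dosing. Labs get differing results, so check daptomycin with your isolate and fluid lot. Shake cultures at 37°C, inspect them hourly and measure aggregates under the microscope. Dose each size as it appears, at matched bacterial loads, and compare both with broth.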